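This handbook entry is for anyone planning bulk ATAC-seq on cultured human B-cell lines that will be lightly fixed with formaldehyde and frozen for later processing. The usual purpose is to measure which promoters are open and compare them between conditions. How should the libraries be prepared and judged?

1. Fix with 1% formaldehyde (10 minutes, room temperature), then stop crosslinking with 0.125 M glycine and wash.
2. Release nuclei in resuspension buffer with 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20 (3 minutes, on ice), then wash.
3. Mix about 20,000 nuclei in 6.6 µl PBS/0.04% BSA with 10 µl 2X Nextera buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5.
4. **Tagment at 55 °C for 30 minutes.** These fixed cells give about 1.5 times the transcription start site (TSS) enrichment obtained at 37 °C, at the price of more mitochondrial reads. Native nuclei lose enrichment when heated, so they stay at 37 °C.
5. Undo crosslinks to free the DNA: add 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K (65 °C, 1,000 rpm, 15 hours).
6. Column-purify, monitor PCR to avoid overamplification (around 10 cycles), and size-select with 0.4X then 1.5X AMPure beads.
7. Fraction of reads in peaks alone misses the gain, so judge each 55 °C library on it together with TSS enrichment and mitochondrial fraction.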